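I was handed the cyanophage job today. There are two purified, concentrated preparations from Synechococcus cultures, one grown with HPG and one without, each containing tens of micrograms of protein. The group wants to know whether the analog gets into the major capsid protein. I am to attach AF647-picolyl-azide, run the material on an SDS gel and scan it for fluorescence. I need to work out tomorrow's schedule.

Does anything here depend on detecting a single virion? If I were sorting, each particle would have to rise above cytometer noise, and I would allow six hours under argon with 0.1 µM dye. But my readout is a gel, where one band pools capsid protein from an enormous number of particles. The ordinary reaction should be plenty. I will click both preparations for 30 minutes, remove free dye, load equal amounts of protein and look for a capsid-sized fluorescent band that is missing from the no-HPG lane.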